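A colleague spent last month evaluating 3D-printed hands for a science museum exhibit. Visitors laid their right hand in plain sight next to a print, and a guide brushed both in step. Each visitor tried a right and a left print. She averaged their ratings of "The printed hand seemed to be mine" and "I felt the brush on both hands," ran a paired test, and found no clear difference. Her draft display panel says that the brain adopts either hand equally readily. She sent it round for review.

The panel's claim does not follow from this analysis. Feeling the brush on a print is different from adopting it. With their own hand visible, visitors may feel doubled touch about as strongly with either print while owning the left one less. Averaging the two answers can turn a good chance of detecting that drop into worse than even odds. A nonsignificant result also does not establish equality.

She should return to the response cards and subtract each visitor's left-print rating from their right-print rating for "seemed to be mine" alone. She should test those differences against zero with a t-test, give the confidence interval and label this a reanalysis. The statement about adoption should rest on that result.

She can then calculate the touch differences and test ownership difference minus touch difference against zero to see whether the experiences diverge. The persistence of doubled touch has only modest support, so the panel should call it equally strong only if an equivalence test on her visitors' ratings bears that out.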